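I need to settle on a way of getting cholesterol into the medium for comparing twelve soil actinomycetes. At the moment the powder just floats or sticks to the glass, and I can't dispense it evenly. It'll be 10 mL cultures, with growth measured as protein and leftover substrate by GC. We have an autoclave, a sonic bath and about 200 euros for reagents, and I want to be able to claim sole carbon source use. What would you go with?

I'd dispense cholesterol from a solvent stock into each culture vessel and evaporate the solvent. That gives equal doses with no carrier to undermine your sole carbon claim, though negatives will need retesting with carriers.

Dissolve it at 10 mg/mL in warm ethanol and put 0.4 mL into each 50 mL glass flask, giving about 1 mM in 10 mL. Dry completely, add mineral medium and a few glass beads, autoclave, then sonicate for 15 minutes. Some will still float or stick, which is fine if you harvest whole flasks. Use separate triplicates for protein and GC, extracting in the flask with cholestane as internal standard.

Inoculate with washed cells. Include sterile cholesterol flasks and, for each strain, a no-carbon control with the same ethanol dried down, since many actinomycetes grow on ethanol. Confirm positives through two transfers.

Some actinomycetes use cholesterol only with a carrier, and which one works depends on the strain, so retest every negative with each of these separately:

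- Tyloxapol at about 0.05% gives a more even suspension and reduces clumping, but inhibits some strains.
- Methyl-β-cyclodextrin at about 1.5% gives a clear solution, which is better for repeated sampling or kinetics, but costs more and makes extraction harder.

Both add carbon, so each strain needs a carrier-only control. Protein gain over that control, together with cholesterol loss, still supports your claim. Report the delivery method beside each result. Spend your budget first on cholesterol of at least 99% purity and the internal standard, then on small packs of both carriers.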